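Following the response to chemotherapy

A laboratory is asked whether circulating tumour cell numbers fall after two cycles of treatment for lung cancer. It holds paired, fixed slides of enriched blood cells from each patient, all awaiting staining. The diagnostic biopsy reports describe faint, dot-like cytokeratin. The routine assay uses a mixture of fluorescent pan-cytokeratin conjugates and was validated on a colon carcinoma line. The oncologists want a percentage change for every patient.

Faint biopsy staining warns that cytokeratin is scarce. Direct conjugates, even pooled, may then miss roughly 90% of tumour cells, leaving baselines too low to show a fall. Stain both visits with unlabelled mouse IgG1 cytokeratin antibodies, wash, and add Alexa Fluor 488 anti-mouse IgG1, several molecules of which bind each primary. Identify leukocytes with an IgG2a CD45 antibody, such as 5B1-PE, which this secondary ignores. Before calculating changes, check recovery with a weakly expressing line. Detection remains incomplete, and cells that lose cytokeratin altogether stay invisible.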